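How can three sound observations support a wrong diagnosis? A yeast mutant may burst unless osmotically supported, succumb to a wall-targeting drug, and signal wall stress constantly. All suggest a weak wall, yet all can arise from retained glycerol, which probably raises pressure against a reinforced one. Each reports stress without identifying its source, so together they settle little more than one does.

**Worked case**

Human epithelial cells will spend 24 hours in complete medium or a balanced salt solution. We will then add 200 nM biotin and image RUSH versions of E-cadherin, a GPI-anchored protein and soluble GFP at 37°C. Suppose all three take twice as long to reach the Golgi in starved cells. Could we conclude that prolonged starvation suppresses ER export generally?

The cargoes are diverse, but every measurement sums the same two contributions, and repeating a sum never reveals which term changed. Wall stress combines wall strength with pressure, while arrival time combines transport with release from the hook. If starvation slows biotin entry or unhooking, all three cargoes will be late, and we will blame an export machinery that may be working normally.

The result therefore establishes only delayed arrival in RUSH. After prolonged starvation, such a delay can persist while differently released and endogenous cargoes appear normal. Whether release or selective sorting is responsible remains unknown.

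To test the general claim, release a self-aggregating FKBP cargo with 50 µM SLF ligand, delivered in each condition's medium. Also track the brightening of new puncta of endogenous SNAP-tagged ERGIC-53, an export proxy requiring no release. Include 2-hour starvation to show that each assay can detect slowing. Call the defect general only if all three assays show it at 24 hours.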